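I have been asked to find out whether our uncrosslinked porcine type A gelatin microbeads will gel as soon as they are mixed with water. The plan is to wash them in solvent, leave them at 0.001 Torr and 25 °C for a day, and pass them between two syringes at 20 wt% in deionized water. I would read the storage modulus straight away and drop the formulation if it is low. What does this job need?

The step I need to change is the drying. It looks gentle because there is no heat, but high vacuum makes these beads wet several times more slowly. They would still be hydrating when I took the reading, and I could end up dropping a good formulation.

Since the question concerns immediate gelation, I need air-dried powder. I will spread the washed beads thinly somewhere ventilated for 24 hours at 25 °C and about 25% relative humidity, then seal them. I must resist giving them a last spell on the pump. If leftover solvent matters, it gets its own measurement.

For each run, I will put 400 mg in one syringe and 1.6 mL of deionized water in the other, expel the air, and mix for 100 cycles at one per second. The modulus comes immediately afterward, at 25 °C, 1 Hz and 0.5% strain.

Any vacuum-dried stock would need an hour in water first, after which it mixes about as stiff as soaked air-dried beads. That would not answer a question about immediate use, so I will air-dry this batch.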